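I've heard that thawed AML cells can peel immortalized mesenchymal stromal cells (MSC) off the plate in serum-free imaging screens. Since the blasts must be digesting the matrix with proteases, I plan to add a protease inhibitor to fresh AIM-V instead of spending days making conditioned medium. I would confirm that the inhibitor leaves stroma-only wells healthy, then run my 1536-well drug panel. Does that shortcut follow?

Start from how the measurement arises. Potency is calculated from counts of cells on a monolayer. Adding the sample can lift that layer into mixed clumps, and estimates from strongly detached wells are untrustworthy.

Stroma alone stays attached, which implicates the sample but identifies no mechanism. Proteases are only a guess, so it doesn't follow that an inhibitor will help. Nor can stroma-only wells validate it, since they would hold anyway. The test must involve cocultures.

Conditioned medium does markedly reduce detachment with AML, though not always, and drug responses match where both layers hold. That evidence applies to the whole preparation, so make it in full. Rinse separate 70% confluent MSC with PBS, incubate for three days in AIM-V, collect and centrifuge, and suspend freshly thawed blasts directly in it. Adding 5,000 cells in 2 µL to 4 µL gives 2/(2 + 4), or one third, conditioned medium.

Run it beside fresh medium from the same aliquot, inspect the cocultures before dosing and at readout, and take your potencies from intact layers.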